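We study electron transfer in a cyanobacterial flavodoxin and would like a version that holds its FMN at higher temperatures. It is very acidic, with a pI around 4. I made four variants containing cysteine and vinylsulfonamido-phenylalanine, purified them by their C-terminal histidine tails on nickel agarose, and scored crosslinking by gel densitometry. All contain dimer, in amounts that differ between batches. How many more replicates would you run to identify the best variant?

I would change the preparation before adding replicates. Proteins bearing this electrophile can link to one another when His-tagged and purified on nickel, even at good sites. Averaging more batches could therefore give you a precise but misleading ranking.

Remove the tail genetically by adding TAA just upstream of it. Because flavodoxin is acidic, use an anion exchanger such as Q Sepharose, at pH 6 to 6.5 if the protein keeps its FMN there. Elute with a salt gradient and screen the yellow fractions for truncated products. Concentrate, give the protein an overnight incubation near pH 8.5 to help it finish stapling, and return it to neutral buffer before scoring.

This precaution rests on limited experience with myoglobin, so take one variant through both routes to see how flavodoxin responds.

Alongside densitometry, treat samples with iodoacetamide and measure intact mass. Closure itself adds nothing, whereas each free cysteine gains 57 Da, so allow for any native cysteine. If much monomer stays open, try chloroacetamido-phenylalanine at the same position. Make your final choice on melting temperature, FMN retention and electron transfer.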